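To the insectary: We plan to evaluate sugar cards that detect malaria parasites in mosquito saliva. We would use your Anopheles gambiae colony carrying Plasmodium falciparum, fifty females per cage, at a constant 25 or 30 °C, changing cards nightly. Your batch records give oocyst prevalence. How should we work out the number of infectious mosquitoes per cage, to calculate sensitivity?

Our records certify that something is present, whereas your calculation needs it to have finished developing. Such certificates flatter a batch whenever later requirements go unmet. Biochemists meet this with zinc-finger proteins, which can show the right band on a blot yet, for unknown reasons, yield no DNA-binding pattern.

Taking our oocyst figure as your denominator would credit the warm cages with too many infectious mosquitoes, and you would blame the cards for failing in heat.

With this parasite and mosquito, almost all oocyst-positive females get sporozoites in their glands at 25 °C. Above 28 °C many established infections fail, and at 30 °C you should expect only about one in seven to succeed. That estimate is rough, so reserve companion cages from the same feed at each temperature. We will count oocysts, then dissect thirty sets of glands daily until prevalence stops rising. For each night, multiply live mosquitoes by three separate terms: oocyst prevalence, that temperature's conversion probability, and the fraction of successful infections already mature.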